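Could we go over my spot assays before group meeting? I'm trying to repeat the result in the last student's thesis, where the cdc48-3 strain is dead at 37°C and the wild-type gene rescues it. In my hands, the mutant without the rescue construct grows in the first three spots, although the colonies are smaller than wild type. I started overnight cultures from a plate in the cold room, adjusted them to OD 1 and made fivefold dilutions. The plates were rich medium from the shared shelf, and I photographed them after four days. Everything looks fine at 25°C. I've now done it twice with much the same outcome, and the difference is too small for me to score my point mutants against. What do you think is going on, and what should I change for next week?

My best bet is that your plates are running a little below 37°C, and four days lets a partly inactivated mutant catch up. The smaller colonies suggest that the allele is still there. In order, I'd check these:

1. The incubator may be cool or slow to warm a stack. Put a thermometer in water beside the plates, prewarm them and leave them unstacked.
2. Heavy spots and late scoring exaggerate leaky growth. Use log-phase cells at OD 0.2, make tenfold dilutions and photograph at two and three days.
3. The cold room plate may have accumulated suppressors, especially if you see a few large colonies among tiny ones. Restreak from the freezer at 25°C.
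4. The shared plates may differ from the thesis recipe, and added salt or sorbitol can rescue ts mutants. Pour your own to match, using selective medium if your constructs are on plasmids.

Next week, spot three fresh colonies and your old isolate on both batches of plates at 25, 37 and 38°C, with wild type, empty vector and rescue controls. That separates strain, medium and temperature in one experiment. Score your point mutants at the lowest temperature where empty vector fails and the rescue grows well.

If fresh isolates still grow at 38°C, sequence the allele or get a verified stock.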